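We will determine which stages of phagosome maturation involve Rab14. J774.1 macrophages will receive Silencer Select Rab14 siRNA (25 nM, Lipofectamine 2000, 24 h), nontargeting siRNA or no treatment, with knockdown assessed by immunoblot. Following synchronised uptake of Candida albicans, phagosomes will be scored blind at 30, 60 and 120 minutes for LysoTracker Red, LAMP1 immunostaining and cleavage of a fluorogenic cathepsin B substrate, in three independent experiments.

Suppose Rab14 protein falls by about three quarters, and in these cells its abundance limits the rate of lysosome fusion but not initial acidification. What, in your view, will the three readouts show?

The straightforward expectation is that knockdown phagosomes will acidify on schedule but acquire lysosomal properties late. LysoTracker accumulates once a compartment is moderately acidic, which can happen before substantial lysosome fusion. LAMP1 and active cathepsin B depend on delivery from late endosomes and lysosomes. If Rab14 abundance limits that fusion, losing three quarters of it should slow both, while the remainder allows maturation to continue.

The attribution could be undone if the siRNA also lowered the related proteins Rab2 and Rab4, which have their own trafficking roles. However, efficient siRNA cleavage requires a nearly complete match across about 19 nucleotides. Related Rabs differ at many amino acids and at many synonymous positions besides, so protein resemblance seldom provides such a match, and commercial designs are screened against other transcripts. Weaker seed-mediated effects have no particular preference for family members. Here, too, Rab14 is taken to be rate limiting and is substantially depleted, which is enough to produce the delay. Cross-silencing gives no reason to change the prediction.

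LysoTracker-positive phagosomes should thus be about equally frequent in all three groups, with most of the rise occurring by 30 minutes. LAMP1 acquisition should lag in knockdown cells, with a small difference at 30 minutes if controls have acquired little, and a clearer one by about 60 minutes. Cathepsin B substrate cleavage should also be reduced, giving fewer positive phagosomes and weaker signal at 60 and 120 minutes. Either gap may narrow as controls plateau, and neither need match the 75% fall in protein. Untreated and nontargeting cells should resemble each other throughout.

The straightforward reading holds: early acidification will be preserved, while LAMP1 recruitment and cathepsin B activity will be delayed, placing Rab14's contribution at the transition to the phagolysosome.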